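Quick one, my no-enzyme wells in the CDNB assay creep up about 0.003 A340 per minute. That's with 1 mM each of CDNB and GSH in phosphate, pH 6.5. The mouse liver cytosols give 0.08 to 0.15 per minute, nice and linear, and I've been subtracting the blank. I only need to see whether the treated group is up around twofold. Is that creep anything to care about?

No, that creep is normal. GSH reacts slowly with CDNB without any enzyme, and the assay is run at pH 6.5 to keep that reaction small. Your blank is only 2 to 4% of the sample rates, so subtracting it is all you need to do, and it won't hide or create a twofold difference.

Carry on as you are, with three habits that matter more for the comparison:

1. Keep two or three blanks on each plate and subtract their mean slope, since the background shifts a little with temperature and pH.
2. Run your most active cytosol at half the amount once. If the corrected rate halves, you know the assay isn't compressing the high values and understating the induction.
3. Put treated and control samples on the same plate, normalise to protein, and use each mouse as one replicate in the statistics.

I'd only revisit the blank if it jumped severalfold, in which case check the buffer pH and make fresh reagents.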